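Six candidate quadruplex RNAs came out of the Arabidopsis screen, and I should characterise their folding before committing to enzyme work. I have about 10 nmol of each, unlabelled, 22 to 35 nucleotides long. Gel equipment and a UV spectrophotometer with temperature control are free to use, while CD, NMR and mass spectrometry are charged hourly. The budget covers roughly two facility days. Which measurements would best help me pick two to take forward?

I would screen all six by UV and gel, then pay for CD and NMR on the best.

1. Melt 3 µM RNA at 295 nm in lithium cacodylate with 100 mM KCl or LiCl. Look for a reversible, potassium-stabilised absorbance drop, reducing KCl if nothing melts. Small cuvettes keep this to about 3 nmol.
2. Run native gels after annealing at assay and NMR concentrations to spot multimers.
3. Spend half a day on CD, reusing the melting samples. A peak near 263 nm fits a parallel quadruplex, though hairpins look similar.
4. Use the remaining time for proton NMR on the best three (5 nmol in 170 µL, 3 mm tubes). Imino signals at 10.5 to 12 ppm support quartets, while those above 12 suggest competing hairpins.

Choose two monomeric, potassium-dependent folders, ideally differing in stability.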